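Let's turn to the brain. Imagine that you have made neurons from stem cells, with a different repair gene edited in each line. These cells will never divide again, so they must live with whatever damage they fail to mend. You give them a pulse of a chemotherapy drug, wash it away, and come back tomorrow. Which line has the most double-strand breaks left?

Most people would count γH2AX and 53BP1 foci. But those are two alarms on one circuit, and in a particular mutant both can fall silent while the DNA stays broken. Your worst line could look nearly normal. We don't know how common that is, so check. Run neutral comets on every line, especially the quiet ones, at a dose giving clear, unsaturated tails. Subtract the vehicle mean tail moment from the treated mean at 24 hours, do three independent experiments, and rank on that difference.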